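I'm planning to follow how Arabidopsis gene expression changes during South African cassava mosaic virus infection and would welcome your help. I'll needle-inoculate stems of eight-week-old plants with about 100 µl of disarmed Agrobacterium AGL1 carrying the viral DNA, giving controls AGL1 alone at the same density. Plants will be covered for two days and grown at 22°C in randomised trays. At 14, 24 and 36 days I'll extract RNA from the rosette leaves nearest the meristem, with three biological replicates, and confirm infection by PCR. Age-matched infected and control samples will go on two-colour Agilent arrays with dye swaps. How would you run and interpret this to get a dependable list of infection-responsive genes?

Genes that differ between infected plants and their age-matched controls should be responding to the virus, so make that comparison within each time point. Use independent plants or pools as replicates, confirm infection in the sampled leaves, and check that controls are PCR-negative. Loess-normalise the arrays and fit a moderated linear model, such as limma, with a dye term. Dye swaps of the same RNA are technical repeats, so your sample size remains three. Select genes at a 5% false discovery rate, rank them by fold change, and validate a selection by RT-qPCR in fresh plants.

What could undo this reading is that needle wounds, Agrobacterium and humid covers all alter defence gene expression, while five weeks of ageing changes much else. To produce a false list, however, these would have to differ between the groups. Your controls share the wound, bacterial dose, covering and age, and randomisation deals with tray position.

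The comparison therefore holds. It will give you a dependable list of the stronger infection-responsive genes at 14, 24 and 36 days.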